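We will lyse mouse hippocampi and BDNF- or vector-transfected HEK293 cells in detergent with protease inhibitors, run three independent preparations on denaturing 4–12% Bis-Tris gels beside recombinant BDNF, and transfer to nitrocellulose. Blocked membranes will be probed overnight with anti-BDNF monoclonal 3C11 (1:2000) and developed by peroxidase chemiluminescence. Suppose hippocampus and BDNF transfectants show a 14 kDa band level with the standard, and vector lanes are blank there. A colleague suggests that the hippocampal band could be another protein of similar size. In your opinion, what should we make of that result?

Let's start with what makes the light: peroxidase activity wherever our antibodies settle. A band means that something of about 14 kDa binds the primary, binds the secondary, or drives the chemistry itself. The standard and transfectants show that 3C11 detects mature BDNF at that position, and the blank vector lanes show that ordinary HEK293 proteins don't mimic it.

Could hippocampus contain a cross-reacting protein that HEK293 cells lack? Our colleague is right that vector lanes can't exclude that. But if BDNF were absent, we would expect a blank at 14 kDa. To get our band, we would need a second protein that both binds this monoclonal and migrates with the standard. Meanwhile, hippocampus is among the richest sources of BDNF in the brain, so that coincidence is much less likely than the known protein.

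What about signal that bypasses the primary? An anti-mouse secondary can see the tissue's own IgG, but those chains run near 25 and 50 kDa after reduction. Heme proteins are closer in size and have weak peroxidase activity. However, hemoglobin largely loses its heme on denaturation, and cytochrome c, which keeps it, is also present in our blank vector lanes. Neither is a likely source, and omitting the primary would check this cheaply.

So we should read the hippocampal band as mature BDNF. Tissue from a Bdnf knockout would be the definitive specificity test, but we don't need it to accept this as a well-supported identification.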